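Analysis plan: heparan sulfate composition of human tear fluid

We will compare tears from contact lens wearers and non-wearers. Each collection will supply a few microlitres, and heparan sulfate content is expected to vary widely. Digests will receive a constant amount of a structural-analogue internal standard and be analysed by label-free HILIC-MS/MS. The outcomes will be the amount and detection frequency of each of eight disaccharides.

A table drawn straight from peak ratios could miss ΔUA,2S-GlcNAc,6S, or overstate it, in the most dilute tears. In pure standards analysed this way, it can become unmeasurable while even the trisulfated disaccharide remains measurable. Internal-standard background is the probable cause, on limited evidence, and we will treat the effect as a risk for tears.

Ahead of concentrated calibrants, we will run triplicates of solvent, the working spike alone, and a mixture delivering 0.025 pmol of each disaccharide, both spiked and unspiked. All channels will be reviewed.

Signal in the spiked blank alone will prompt us to try a new lot, other transitions or a reduced spike, with precision rechecked. Signal in both blanks will prompt a search for carry-over or contamination. With clean blanks, weakening by the spike will suggest ion suppression, and a measurable spiked mixture will let the method stand.

Because subtraction leaves a blank's noise, any persistent background will be handled with reporting limits derived from replicate spiked blanks. Signals at that level will be entered as not detected.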